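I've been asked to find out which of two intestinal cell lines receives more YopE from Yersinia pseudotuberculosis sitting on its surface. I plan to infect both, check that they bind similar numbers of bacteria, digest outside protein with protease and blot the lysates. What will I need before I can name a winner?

I need uptake counts too, since protease spares anything inside the cell. With Pseudomonas, two rat carcinoma lines bind about equally yet differ several-fold in both uptake and protected ExoS. Whether internal bacteria supply that extra protein is unsettled, and I should check for the pattern in Yersinia. I'll stain external bacteria in parallel wells, fix, permeabilize, stain all bacteria in another color and count those with only that color. Unless both lines are essentially free of internal bacteria, with matching binding and viability, I'll report counts and protected, cell-associated YopE, leaving the route open.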